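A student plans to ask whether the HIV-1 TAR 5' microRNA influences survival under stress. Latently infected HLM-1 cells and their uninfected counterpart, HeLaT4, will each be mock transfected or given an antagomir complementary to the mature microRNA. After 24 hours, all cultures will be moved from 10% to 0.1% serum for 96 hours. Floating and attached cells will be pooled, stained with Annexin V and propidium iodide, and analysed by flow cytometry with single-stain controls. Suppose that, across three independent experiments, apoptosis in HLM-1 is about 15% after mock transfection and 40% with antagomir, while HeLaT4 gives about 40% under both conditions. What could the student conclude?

I'll start with the antagomir and follow it through to the apoptotic percentage. It enters both lines with a transfection reagent, and could harm them or disturb their cycle regardless of its intended target. To explain the result, that toxicity would have to add about 25 percentage points in HLM-1 while adding nothing in closely related HeLaT4. At 40%, HeLaT4 has plenty of room to show more death. Unless uptake differs greatly between the lines, general toxicity is a poor explanation.

Once inside HLM-1, the antagomir should bind the mature microRNA, but the same sequence is also present in the TAR hairpin of viral transcripts. Could it be acting there instead? The hairpin is tightly folded, and latent cells make little full-length viral RNA or protein, so an effect through viral gene expression seems less likely. Binding to short TAR transcripts could hinder their processing, but that would also remove the microRNA.

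Then I follow the cells through four days of starvation. Dying cells detach, but pooling the floaters keeps them in the sample. Some early casualties will fragment and fall outside the gate, so the percentage describes recovered cells and can understate cumulative death. To create this pattern, that loss would have to hide most of the dead cells specifically in mock-treated HLM-1, and I see no reason for it to do so.

I think the student can reasonably conclude that the TAR 5' microRNA helps protect HLM-1 cells from apoptosis under serum starvation. The comparison between lines alone could reflect clonal differences, but the antagomir removes the advantage within HLM-1 and has no effect where its target is absent. A scrambled oligonucleotide and a microRNA mimic in HeLaT4 would strengthen the assignment. The experiment does not identify the host targets or establish the same protection in latently infected T cells.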